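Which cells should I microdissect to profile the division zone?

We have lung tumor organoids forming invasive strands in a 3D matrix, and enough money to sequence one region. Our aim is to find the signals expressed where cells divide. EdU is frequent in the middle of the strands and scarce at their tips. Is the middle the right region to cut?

It may not be. Cells can replicate behind the tip and travel forward in G2, so tips may divide most despite scarce EdU. Two-color FUCCI conceals this by pooling those phases.

At each rank, divide G2 counts (cytoplasmic cyclin B1, no phospho-histone H3) by EdU counts. A tipward increase suggests drift, especially if unlabeled G2 cells lie ahead of labeled ones after a two-hour pulse. Cut where the phospho-histone H3 fraction peaks. Results differ between labs, so first confirm that location with live divisions per cell-hour.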